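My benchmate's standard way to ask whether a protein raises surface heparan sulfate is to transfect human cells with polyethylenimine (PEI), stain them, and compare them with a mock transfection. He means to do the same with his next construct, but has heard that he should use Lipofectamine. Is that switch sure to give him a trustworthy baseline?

It is the right default, though it is not guaranteed in every line. PEI lowers surface heparan sulfate staining in HEK293T cells, so a protein that only counters the drop still beats matched mock. Switching removes PEI's contribution, whatever the mechanism. That Lipofectamine itself leaves staining normal rests on bench observation in those cells.

He should switch, measure expression, and keep untreated wells to reveal any delivery effect in his line. With mock matching untreated, as expected in HEK293T, he should claim an increase only if his construct exceeds that Lipofectamine mock.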